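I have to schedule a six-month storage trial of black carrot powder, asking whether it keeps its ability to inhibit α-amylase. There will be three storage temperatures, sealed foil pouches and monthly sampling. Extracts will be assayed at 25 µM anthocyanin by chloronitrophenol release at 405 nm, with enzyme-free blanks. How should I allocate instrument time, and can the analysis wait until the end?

Every time point depends on turning colour into product concentration while the extract is present. If a sample changes that conversion, the calculated rate shifts regardless of what the enzyme does. A blank in which no product forms gives no warning.

Black carrot material can make chloronitrophenol release look faster than it is, enough to cover real inhibition at this dose. Co-extracted compounds might intensify the product's absorbance, but the cause is unsettled, and not every lab sees the effect. If ours does, fresh powder could appear to have no activity to lose. By month six, I would have no fresh powder left to retest.

So I will analyse the starting plates immediately and book the calorimeter for that same week, to check any null or faster-than-control rate. Each run needs about 1 mM substrate at 37 °C and one injection of enzyme to about 5 nM, followed until power returns to baseline. I will compare 0, 25 and 100 µM anthocyanin, looking for reduced initial power with similar total heat. If only calorimetry finds inhibition at 25 µM, I will book it for every sampling date and rank the storage conditions that way.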